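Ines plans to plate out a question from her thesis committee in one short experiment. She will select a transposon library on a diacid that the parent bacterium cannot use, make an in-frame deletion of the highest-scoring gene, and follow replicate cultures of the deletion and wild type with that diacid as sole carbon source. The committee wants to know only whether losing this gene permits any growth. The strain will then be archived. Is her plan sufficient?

Grow the clean deletion beside the wild type in replicate, exactly as Ines proposes. That comparison directly tests whether losing the gene permits growth, which enrichment in a mixed pool cannot settle.

More work can be needed when the goal is a strain that grows well. Pool scores are relative, so a barely growing mutant can score enormously among competitors that cannot grow. In a Ralstonia strain on glutarate, the top deletion gives very little growth, and robust growth comes from also removing a weakly enriched repressor. Someone who needed a vigorous strain and got a feeble one would have reason to choose a partner gene and test the double.

Ines, however, has been asked only whether any growth occurs. A slight, reproducible increase in density over the wild type answers yes, whatever keeps it slight. If she sees no difference, she can report that this deletion alone gives no detectable growth under her conditions. A second deletion would change neither answer. She should go ahead with the two strains as planned.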